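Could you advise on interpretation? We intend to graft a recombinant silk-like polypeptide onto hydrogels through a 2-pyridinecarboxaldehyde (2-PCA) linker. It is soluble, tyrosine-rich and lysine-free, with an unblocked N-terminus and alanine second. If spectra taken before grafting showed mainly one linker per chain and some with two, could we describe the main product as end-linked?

You would be reading position from a count. Reagents can find unanticipated chemistry in a new substrate, giving distinct products of equal weight. Fluorescently tagged histamine, for instance, can separate into three peaks with one mass, probably isomers. Your main peak could similarly conceal mid-chain attachment, exaggerating how uniformly the material is anchored.

That is only a suspicion for silk, but 2-PCAs can form stable protein adducts involving neither lysine nor the N-terminus. One linker therefore doesn't prove end-linking.

Dialyze for 24 hours at 4 °C and remeasure. If doubles persist, distrust the singles too, and establish their site by digestion and tandem MS. Because selectivity and stability change with the pairing, screen a second 2-PCA and a triazolecarbaldehyde alongside, and commit to whichever retains most correctly placed linker over your gel's working life.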